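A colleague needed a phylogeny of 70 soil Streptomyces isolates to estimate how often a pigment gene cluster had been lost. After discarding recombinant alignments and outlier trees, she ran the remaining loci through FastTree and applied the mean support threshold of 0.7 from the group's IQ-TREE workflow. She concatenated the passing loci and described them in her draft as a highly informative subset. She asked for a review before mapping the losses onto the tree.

Rescore the loci with IQ-TREE before mapping anything. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on every screened alignment, take the mean of all internal supports, counting zeros, and divide by 100. These are the scores for which 0.7 was intended.

FastTree's SH-like values look comparable to scaled SH-aLRT values but tend to be far more generous. The borrowed threshold can admit almost the whole collection when IQ-TREE would turn away something like half. The draft's informative subset may therefore be practically unfiltered. The difference has not been widely characterized, and comparing the two lists will show its size here.

Next, infer a tree from the new selection in IQ-TREE, using model selection and several independent searches. Count pigment losses on both this tree and one built from all screened loci. Moving a few branches can change the count, and the filtered tree is not guaranteed to be the correct one. The revised draft should state the program, model, threshold and proportion kept.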